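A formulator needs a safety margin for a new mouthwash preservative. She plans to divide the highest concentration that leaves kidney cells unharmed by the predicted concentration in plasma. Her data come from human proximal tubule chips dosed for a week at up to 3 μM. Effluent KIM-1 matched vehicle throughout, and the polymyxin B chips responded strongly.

**Can 3 μM be her numerator?**

It cannot yet. KIM-1 may remain unchanged at tenfold a concentration that kills cells, so her margin could be inflated tenfold or more.

**Why doesn't the control settle this?**

It shows that the chips report polymyxin-type injury. The preservative might kill without increasing KIM-1 release.

**What should she use?**

She should count live and dead cells in chips at every dose, and measure preservative and metabolites in inlet medium, effluent and lysates by LC–MS/MS. Her numerator is the highest verified exposure below any that causes detectable injury.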